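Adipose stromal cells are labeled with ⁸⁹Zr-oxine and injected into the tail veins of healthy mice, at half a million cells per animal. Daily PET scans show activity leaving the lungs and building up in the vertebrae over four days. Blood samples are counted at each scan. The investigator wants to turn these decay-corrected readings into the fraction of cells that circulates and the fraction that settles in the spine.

Begin with what the scanner counts: signal = label in cells + released label. Dying cells feed the second term, which passes through blood into bone.

Suppose metal escapes at rate r(t), and a fraction f deposits in the spine and stays. Then spine signal S(t) = C(t) + f × ∫r(t)dt, where C is cell-associated label. Thus S can climb even when C is zero.

Killed-cell controls demonstrate deposition, but have a different r(t), so they cannot supply the correction. Instead, shrink f by making the metal excretable. Give deferoxamine at 50 mg/kg intramuscularly, or, for ⁶⁸Ga, deferiprone at 26 mg/kg by gavage.

Because the integral starts at injection and deposits are hard to remove, begin 30 minutes before the cells. Because release continues, repeat three times daily until the final scan.

S now approaches C, provided live cells keep their label. They appear to, but evidence is limited, so compare retention in chelator and buffer. An unchelated group estimates the background removed, and free ⁸⁹Zr plus chelator gauges what remains. In blood, the area under the curve should approach that from donor-specific qPCR.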